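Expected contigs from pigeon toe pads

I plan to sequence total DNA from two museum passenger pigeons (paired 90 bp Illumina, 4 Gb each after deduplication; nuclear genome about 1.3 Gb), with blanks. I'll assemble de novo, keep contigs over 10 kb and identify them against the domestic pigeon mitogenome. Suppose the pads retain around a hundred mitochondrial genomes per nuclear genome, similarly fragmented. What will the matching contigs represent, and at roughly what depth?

A wrong result with clean blanks would most plausibly be a nuclear insertion of mitochondrial DNA mistaken for the organelle genome. It would come from the bird itself and would match the domestic pigeon reference, so neither check would expose it. Its likelihood depends on coverage. Four gigabases over a 1.3 Gb genome gives at most about threefold nuclear depth, leaving roughly 5% of positions unread and many more with inadequate overlaps. Nuclear contigs should break every few hundred to a thousand bases or so, making a 10 kb single-copy contig very unlikely.

In contrast, a hundred 17 kb mitochondrial genomes amount to 1.7 Mb per 1.3 Gb, or about 0.13% of the bird's DNA. Given similar fragmentation, they contribute about 5 Mb of reads, or roughly 300-fold depth. Reads from an insertion might join that assembly, but would be outvoted about a hundred to one.

Blanks would also miss microbial DNA within the pads. This lowers nuclear and mitochondrial depth together, and long microbial contigs would fail the reference comparison. Even if half the reads were foreign, about 150-fold would remain. Contamination would need to exceed roughly 90% to threaten assembly, which is possible but not the usual expectation for toe pads.

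Finally, tandem repeats in the control region may exceed the fragment length and collapse or interrupt the assembly. That is fairly likely, but it affects a short segment and leaves the roughly 15.5 kb of gene-containing sequence intact.

The matching contigs should therefore represent the true passenger pigeon mitochondrial genome, probably as one nearly complete contig of about 16–17 kb per bird. Depth should be roughly 300-fold, reduced in proportion to any non-pigeon reads, or about 150-fold if the hundred copies are counted per diploid nucleus. Only the control-region repeat length is likely to remain uncertain.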